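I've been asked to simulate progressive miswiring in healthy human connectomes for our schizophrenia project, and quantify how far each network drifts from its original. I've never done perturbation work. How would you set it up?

I would use gradual, degree-preserving rewiring. Pick two edges, A-B and C-D, and replace them with A-D and C-B, rejecting swaps that create duplicates or self-connections or disconnect the network. Every region keeps its number of connections, so any drift reflects where they go. The Brain Connectivity Toolbox and igraph both have routines to build on.

Start with binary networks at a common density, around 10 to 15%. Rewire cumulatively, saving snapshots when 1, 2, 5, 10, 20 and 40% of the original edges have been replaced. Count replaced edges rather than swaps, because later swaps can undo earlier ones. Run about 100 trajectories per person with saved random seeds, piloting on five people first.

Run an unrestricted version and one where new edges match the old lengths to within about 10%. Unrestricted swaps create long shortcuts that raise global efficiency, so damage can look like improvement. I would make the length-matched version your main analysis, though it may stall before the highest doses. If your hypothesis concerns hubs or frontotemporal connections, add a targeted condition with the same number of changed edges. If it concerns excessive pruning, weaken or delete edges instead, and for abnormal development, alter the parameters of a generative growth model.

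Since edge overlap is fixed by your dose, measure drift through its consequences. A good primary measure is one minus the correlation between original and perturbed communicability matrices, which captures changes in indirect routes. Add signed changes in clustering, efficiency and modularity. Plot each against dose, average the runs within each person, and compare conditions using the area under the curve, with people as the unit of analysis.

Clustering and the usual growth model score, max(KS), can understate long-range miswiring. They react more to moving short edges, probably because those close many triangles. Check this in your pilot by rewiring short and long edges separately. In conditions that let degree change, also correlate regional degrees with the original to catch displaced hubs.

For scale, compare the drift with differences between repeat scans and between healthy people. If you have identically processed patient data, test whether the perturbed networks move towards the patients' regional pattern more than randomly rewired ones do, because drift alone says nothing specific about schizophrenia.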